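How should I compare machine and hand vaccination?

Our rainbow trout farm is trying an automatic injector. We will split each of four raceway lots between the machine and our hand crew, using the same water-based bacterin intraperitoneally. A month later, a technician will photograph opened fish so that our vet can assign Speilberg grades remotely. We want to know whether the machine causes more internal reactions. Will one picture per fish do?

A single Speilberg grade per fish is the customary comparison, but it mostly measures adhesions, which may be scarce in both groups. Pigmentation contributes only at grades 5–6. Trout can develop dark spots without adhesions after aqueous bacterin, or even from injection alone, so your two methods could tie despite leaving different amounts of pigment.

Photograph each fish intact, then open it clear of the puncture and take an overview and a close-up of the fat beneath that spot. Have the vet grade pigment by itself as 0 for none, 1 for single, 2 for moderate or 3 for extensive. Grade adhesions the same way at the bench, and write down distension, fluid and vaccine residue individually.

Photographs cannot show microscopic fibrin. For that, fix the injection site, anterior kidney, spleen, liver and heart for martius scarlet blue staining.

Include uninjected fish and buffer-injected fish for each method, and compare affected/examined counts within each lot. Little is known about how long the spots last, so sample again at about ten weeks.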